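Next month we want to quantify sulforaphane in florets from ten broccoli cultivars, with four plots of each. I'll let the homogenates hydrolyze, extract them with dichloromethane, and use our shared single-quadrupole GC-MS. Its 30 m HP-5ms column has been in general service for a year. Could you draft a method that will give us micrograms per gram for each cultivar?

Hold the oven at 150 °C until sulforaphane is completely off the column. At higher oven temperatures it decomposes in transit to 3-butenyl isothiocyanate, costing you peak area and producing a wide hump just before the peak. You can't avoid that by cooling the inlet and transfer line.

1. Spike extracts and calibration solutions to the same concentration of 2,6-dimethylphenyl isothiocyanate as an internal standard.
2. Enter an oven program of 60 °C for 1 minute, 10 °C/min to 150 °C, and a 14-minute hold. Run a standard first, and add time if the peak isn't finished before the bake-out.
3. Choose a 225 °C inlet and a 20:1 split, where you can expect less than 1% breakdown. If weak extracts force you to go splitless, lower the inlet to 150 °C and retain the hold, accepting possible column deposits.
4. Leave the transfer line between 250 and 290 °C.
5. Read concentrations from an area-ratio calibration, multiply by extract volume and any dilution factor, and divide by floret mass.

As for the cause, oven heat clearly drives the reaction, though the evidence comes from standards on one instrument. Active sites or residue in a used column might promote it, but that is only a possibility. How much your 30 m column would lose is an open question. The hold works either way, so this is no reason to buy a new column.

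If instrument time is tight, make triplicate injections of a working-level standard, with internal standard, under both the hold and your faster ramp. Change nothing else and inspect m/z 113. The ramp passes if both traces are free of the hump and the area ratios match within repeatability. This tells you whether the hold helps, without revealing whether column wear is involved. Unless the ramp passes, run all ten cultivars with the hold.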